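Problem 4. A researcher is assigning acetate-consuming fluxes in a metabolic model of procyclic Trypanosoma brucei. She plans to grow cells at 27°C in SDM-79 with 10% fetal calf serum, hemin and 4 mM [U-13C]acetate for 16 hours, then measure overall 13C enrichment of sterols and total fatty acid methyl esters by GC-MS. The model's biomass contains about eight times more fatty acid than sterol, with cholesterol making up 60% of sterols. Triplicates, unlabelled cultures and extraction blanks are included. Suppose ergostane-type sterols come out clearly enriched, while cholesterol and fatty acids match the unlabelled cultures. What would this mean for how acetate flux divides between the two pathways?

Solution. Begin with what is measured. Enrichment is the fraction of a pool's carbon that is labelled, whereas flux is an amount per unit time. The tempting reading, that acetate feeds sterols and hardly feeds fatty acids, requires that comparable incorporation would have been equally visible in both.

Failed uptake or too short an incubation cannot explain the whole pattern, because the ergostane sterols became labelled. Unlabelled acetyl units from glucose and threonine dilute the tracer, and leucine also supplies sterol carbon, so enrichment will understate total synthesis, but this alone does not establish the division of supplied acetate. Unlabelled cholesterol is expected, since the parasite takes it from serum and makes ergostane sterols itself. It must be excluded from the biosynthetic sterol pool.

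Now compare pool sizes. If total sterol is one unit, ergostane sterols are at most 0.4 and fatty acids are eight, a ratio of about twenty. Treating their carbon contents as roughly comparable, equal incorporation of acetate carbon would give fatty acids one twentieth of the sterol enrichment. For illustration, a clear two percentage point excess in ergostanes would correspond to only 0.1 point in fatty acids, on a natural background near 1.1 percent. That could be lost in an overall GC-MS measurement. This is biologically plausible, because serum supplies abundant unlabelled fatty acid, which is counted together with whatever the cells synthesise or elongate. Triplicates and blanks do not remove that dilution.

The result therefore shows that acetate enters sterol synthesis, but it does not establish that sterols receive the larger share. The fatty acid flux could be smaller, equal or larger, depending on the actual sterol enrichment and the detection limit. She should enter it as an upper bound rather than zero: the ratio of fatty acid to sterol incorporation is below roughly twenty times the smallest detectable fatty acid excess divided by the measured ergostane excess. That conclusion is firm, although the numerical bound is approximate.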